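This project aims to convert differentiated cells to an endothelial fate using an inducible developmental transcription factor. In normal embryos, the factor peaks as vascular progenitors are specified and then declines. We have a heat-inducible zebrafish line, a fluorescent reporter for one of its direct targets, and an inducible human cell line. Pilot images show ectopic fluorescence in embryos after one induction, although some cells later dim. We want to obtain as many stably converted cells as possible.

The natural first move is to induce again and again so that the dimming cells stay on course. With a normally transient factor, this can erase the response, even at a direct target. For Etv2 in zebrafish fast muscle, expect robust ectopic kdrl:GFP after one heat shock and essentially none after four given 12 hours apart. One pulse will therefore be our reference condition in embryos.

1. We will locate the competence window by varying the age at a single induction. For Etv2 in fast muscle, it is about 22 to 30 hours postfertilization. Later pulses recruit no new fibers and can still cause damage.

2. We will follow factor protein, transcript and reporter after that pulse. If transcript persists beyond the planned interval, we will treat repeated pulses as approximately sustained exposure.

3. Our primary comparison will be ectopic cells per embryo after one, two or four pulses, 12 hours apart. Every group will start at 24 hours and be imaged at 72. Equally heated siblings without the inducible transgene will reveal any effect of heat alone.

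4. We will also score native vessels and cardiac edema. Loss of native signal will suggest toxicity or loss of identity. Cell tracking, apoptosis staining and imaging after longer recovery will help separate death from delayed differentiation.

5. Human cultures will have additional groups given several days of continuous induction, with and without withdrawal, because they can convert while ETV2 stays on. We will score both early and mature markers.

6. We will confirm conversion in embryos by lineage labeling and perfusion, expecting only a small minority of reporter-positive fibers to join working vessels. Fading may reflect reversion or death, and survival depends on VEGF signaling.

Evidence for the loss is qualitative, covers one ubiquitously expressed factor at one spacing, and leaves the mechanism open. Our own comparisons will decide the schedule for each system.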